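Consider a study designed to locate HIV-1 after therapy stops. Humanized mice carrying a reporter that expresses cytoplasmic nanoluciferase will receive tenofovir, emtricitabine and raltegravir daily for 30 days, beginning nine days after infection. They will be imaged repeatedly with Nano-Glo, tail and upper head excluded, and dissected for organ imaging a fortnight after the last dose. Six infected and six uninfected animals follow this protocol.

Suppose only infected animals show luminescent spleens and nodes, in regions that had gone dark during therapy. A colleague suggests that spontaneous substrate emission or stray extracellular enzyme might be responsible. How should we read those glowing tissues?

I'll start with what the substrate can do alone. Furimazine gives a little light without luciferase, and that background can vary between tissues. To explain this result, though, it would have to be strong in spleens and nodes only in infected animals, fade during treatment and return afterwards. The six uninfected mice receive the same substrate and drugs and show no such signal. Infection might alter tissue chemistry or substrate delivery somewhat, but I can't see that plausibly producing this whole pattern.

Stray enzyme deserves a little more thought, because nanoluciferase is stable and needs no ATP, so it can work after escaping a dying cell. However, this reporter is cytoplasmic, so release should be incidental. Free enzyme is also small, about 19 kDa, and I would expect it to be diluted and cleared through the kidneys. Enzyme left from the inoculum or early infection would have to persist for over six weeks, go dark and then reappear in lymphoid organs. Fresh leakage could add some light, but it would itself require recently active infected cells, most probably in those same tissues. The signal in dissected organs also argues against light from overlying skin or an injection site.

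Does the timing fit the biological explanation? These drugs block new rounds of infection without removing integrated proviruses, and a fortnight is a reasonable interval for drug levels to fall and infection to resume in tissues rich in human CD4 T cells.

I would therefore read the glowing spleens and nodes as sites of renewed HIV-1 reporter expression in infected cells, consistent with rebound after therapy. Neither alternative is likely to account for them. Staining for p24 or viral RNA would identify the cells involved. The images locate infection at the time of imaging, without proving that rebound began there or that the regions were free of virus while dark.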